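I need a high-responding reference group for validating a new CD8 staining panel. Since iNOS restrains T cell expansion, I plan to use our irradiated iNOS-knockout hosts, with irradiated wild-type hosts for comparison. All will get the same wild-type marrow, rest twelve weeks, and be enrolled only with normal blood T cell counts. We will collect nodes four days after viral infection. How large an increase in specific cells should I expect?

Most people would worry about poor T cell reconstitution, but your enrolment rule covers that. My concern is the assumption that these animals have lost a restraint and nothing else. A change made for one purpose often impairs another process, and being harmless in one setting doesn't clear it in the next. For example, disabling proofreading in an enzyme that attaches isoleucine to transfer RNA leaves the attachment step intact in one bacterium but slows it in another. Nobody knows why.

Your yield depends on nodes capturing precursors from the circulation as well as on those cells dividing. Intact iNOS knockouts capture them normally and give about double the wild-type count. Irradiated knockout hosts can fail at this, so your supposed high responders may come out lowest, and you might blame the panel. Impaired vasodilation is an untested explanation, and the data are too thin for me to predict the size of the drop.

Before adopting this reference, pilot both chimera types alongside unirradiated wild-type and knockout mice, with infected and uninfected animals in each. Count all cells from the same nodes, and check that each type swells relative to its own baseline. If the knockout chimeras stay flat while the others enlarge, don't read their specific counts as expansion, and use intact knockouts as your reference.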